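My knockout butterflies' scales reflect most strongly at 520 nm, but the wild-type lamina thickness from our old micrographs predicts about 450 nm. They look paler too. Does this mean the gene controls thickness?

Not yet. It could, but you're comparing a measured knockout spectrum with a wild-type prediction, and that gap might exist without any knockout. Measured lamina peaks can lie 40 to 80 nm to the red of those calculated from sections, enough to cover your 70 nm. That offset is unexplained and doesn't appear in every lab, so check it on your setup. For a typical lamina with an index of 1.56, peaks at 450 and 520 nm correspond to about 216 and 250 nm. Shrinkage during preparation, calibration or a different scale type could also explain much of that 34 nm.

The quickest test is to measure wild-type scales on the same spectrometer, matched for sex, wing position and scale type. Use isolated scales, underside up. If they also peak near 520 nm, the gap comes from the prediction, even if the old micrographs are sound.

If the shift holds, consider pigment, since paleness suggests less of it and that can reshape a spectrum without changing thickness. Compare transmittance in immersion oil, which suppresses interference and reveals absorption. Reflectance minima moving along with the peak would favour a thickness change.

To settle it, measure cross sections from both genotypes, prepared together and scored blind, using about five scales from each of five or more animals per group. If your knockouts are mosaics, neighbouring normal patches make excellent controls. A consistently thicker lamina would show that the gene affects thickness, though possibly indirectly, since pigment genes can alter scale structure too.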